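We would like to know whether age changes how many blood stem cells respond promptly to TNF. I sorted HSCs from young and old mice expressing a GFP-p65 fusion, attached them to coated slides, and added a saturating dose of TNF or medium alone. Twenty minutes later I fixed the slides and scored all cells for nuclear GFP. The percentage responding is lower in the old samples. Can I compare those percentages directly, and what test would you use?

Yes, compare them directly. Percentages can misrepresent basal NF-κB activity when a transcriptional reporter misses weak signaling or activated stem cells have time to differentiate out of the gate. You fixed already sorted cells twenty minutes after a strong stimulus and scored p65 location in all of them, so responders could not leave the count. For each mouse, subtract the percentage with nuclear GFP in medium from that in TNF. Compare ages with Welch's t-test and report the difference in early response with its confidence interval.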